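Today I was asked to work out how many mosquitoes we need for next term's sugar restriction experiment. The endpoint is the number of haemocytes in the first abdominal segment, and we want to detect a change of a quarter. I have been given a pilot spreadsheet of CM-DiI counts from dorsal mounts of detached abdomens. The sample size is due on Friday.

My calculation needs a trustworthy mean and variance, and this pilot may give neither. Detaching an abdomen ruptures flight muscle, which picks up the dye and obscures first-segment haemocytes. Adding animals would not remove that bias, and I have no correction to apply.

I will request a short repeat, with labelled mosquitoes cold-anaesthetised, mounted whole and counted through the dorsal cuticle. Dissecting and recounting those individuals will show me how much we were losing. I will base the sample size on the uncut counts and specify that preparation for the main experiment too.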